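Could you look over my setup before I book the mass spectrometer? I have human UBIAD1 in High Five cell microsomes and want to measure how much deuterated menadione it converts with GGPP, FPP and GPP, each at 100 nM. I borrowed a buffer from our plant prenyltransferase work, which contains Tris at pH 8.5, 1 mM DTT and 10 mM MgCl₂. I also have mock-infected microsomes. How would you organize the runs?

First, take MgCl₂ out of the common buffer. Although customary for this enzyme family, it suppresses MK-4 production from GGPP in UBIAD1 microsomes while boosting the FPP and GPP reactions up to 30 mM. Your recipe would flatter the shorter donors.

1. Give each donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂.
2. Use 1 mL reactions containing 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 5 µg protein and 100 nM of each substrate. Include mock and DTT-free controls.
3. After three hours at 37 °C, stop with ethanol, add internal standard and extract into hexane for LC-MS/MS.
4. Choose magnesium separately for each donor, expecting zero to be best for GGPP. Present the donors side by side in one buffer and again at their best settings, stating the concentrations.

Microsomes retain some magnesium, so activity at zero does not prove metal independence. Not every lab sees this pattern, and purified enzyme can be stimulated even with GGPP. Repeat the series and a pH scan if you switch preparations.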